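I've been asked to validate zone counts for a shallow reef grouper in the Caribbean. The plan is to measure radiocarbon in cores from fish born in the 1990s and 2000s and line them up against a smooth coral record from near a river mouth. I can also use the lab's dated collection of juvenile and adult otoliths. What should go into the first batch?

I'm tempted to assume that runoff makes this coral read low, but even a smooth record beside a river can exceed what the fish record. Matching it would then make my groupers too young.

I need 8 to 10 age-0 otoliths and adult edges across those decades, dated halfway through their formation. Mean otolith-minus-coral Δ14C, divided by the absolute slope, gives my age error, and the confidence limits convert likewise. If it stays within about a year without drifting, I'll use the coral. If not, I'll try building our own series. The known-age material goes first.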